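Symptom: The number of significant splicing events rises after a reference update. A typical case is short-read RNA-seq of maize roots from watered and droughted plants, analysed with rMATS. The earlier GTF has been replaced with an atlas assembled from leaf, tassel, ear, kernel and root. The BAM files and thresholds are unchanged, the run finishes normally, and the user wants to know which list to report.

Likely cause: The atlas supplies isoforms that roots do not express, and rMATS turns them into additional event templates. The new calls can include both real events and absent structures. The latter probably borrow changing reads from expressed isoforms, although that explanation is untested. Tightening the P cutoff will leave some behind, while reverting to the old list can lose real findings.

Remedy:

1. Using the existing BAM files, run a version of the atlas limited to isoforms supported in watered or droughted roots. Prune conservatively.
2. Compare events by coordinates, in either path order, and flag atlas-only calls.
3. Verify each path, which is the essential step. Accept a whole-path match to root long reads or independent root evidence. Otherwise, pool treatments and require split reads over every defining junction. Inspect a cassette exon's two inclusion junctions individually, since their total can hide an empty one.
4. Give the unsupported fraction of significant calls for both annotations at several minimum counts.

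Report the supported events, and test important ones by RT-PCR, because this screen is itself unvalidated.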